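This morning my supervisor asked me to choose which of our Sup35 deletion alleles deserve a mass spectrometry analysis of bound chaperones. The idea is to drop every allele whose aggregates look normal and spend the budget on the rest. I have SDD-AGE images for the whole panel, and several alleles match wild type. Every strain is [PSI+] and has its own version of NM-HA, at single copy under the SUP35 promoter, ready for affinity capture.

I must see the panel on SDD-AGE without NM-HA before I drop anything. That fragment can make a mutant's aggregates look normal, and neither modest native expression nor a matching deletion prevents it. Sorting on these images could discard exactly the alleles with altered chaperone binding. Some may really be normal, since masking is not universal, but only fragment-free strains at matched Sup35 levels will tell me which. I will mark the apparent negatives as unresolved and order anti-Sup35 blots, followed by guanidine depletion and seed recovery for those with little or no shift.

The same concern applies to the bait. If NM-HA changes the aggregates, the mass spectrometer will faithfully describe those changed aggregates. For shortlisted alleles, I will put HA between M and C in the matching full-length protein. Each tagged pair must reproduce the direction and approximate size of its untagged difference in neighbouring lanes before I book instrument time.

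I will also measure the soluble fraction and express chaperone recovery per aggregated Sup35 captured, so that extra soluble bait does not pass for weaker binding.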